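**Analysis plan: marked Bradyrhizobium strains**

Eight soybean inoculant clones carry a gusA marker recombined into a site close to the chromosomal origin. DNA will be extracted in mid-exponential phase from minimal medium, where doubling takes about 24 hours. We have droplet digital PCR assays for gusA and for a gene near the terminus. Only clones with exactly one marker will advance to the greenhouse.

Copy number will be λ_gusA/λ_neighbor, where λ = −ln(negative/total droplets) and the neighbor is a single-copy gene within 10 kb, outside the homology arms and vector. The terminus assay could wrongly disqualify good clones, because ongoing replication can raise a single origin-proximal marker to roughly 1.5. Slow growth is no safeguard, since replication may be slow too. Instead of assuming a fork speed, we will measure neighbor/terminus in stage-matched wild type. Native site/neighbor in replicate wild-type cultures will set the acceptance range.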